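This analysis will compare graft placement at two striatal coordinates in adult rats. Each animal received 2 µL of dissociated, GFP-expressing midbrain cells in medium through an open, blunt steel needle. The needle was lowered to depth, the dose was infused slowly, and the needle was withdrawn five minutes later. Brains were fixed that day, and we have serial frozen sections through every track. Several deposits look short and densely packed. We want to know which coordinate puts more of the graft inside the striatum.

Deposits like these form as fluid carries cells out of the needle and then seeps into the surrounding tissue, leaving them crowded near the tip.

A short, dense deposit would be worrying if the graft had been a preformed hydrogel column containing axons. Brain can enter an open bore during descent and crush such a column against the plunger. That calls for a sealed, pre-slit sheath, torn open at depth before the needle is retracted over a fixed plunger. Our cells, however, were dissociated in medium and had no architecture to lose. The open needle was appropriate, and a sheath would only have widened the wound.

We will therefore analyse placement as usual. An observer blind to coordinate will sample sections at regular intervals from a random start and estimate GFP-positive cell numbers inside and outside the striatum by stereology, including cells that refluxed along the track. We will calculate the fraction inside for each rat and report the difference between group means with its 95% confidence interval.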